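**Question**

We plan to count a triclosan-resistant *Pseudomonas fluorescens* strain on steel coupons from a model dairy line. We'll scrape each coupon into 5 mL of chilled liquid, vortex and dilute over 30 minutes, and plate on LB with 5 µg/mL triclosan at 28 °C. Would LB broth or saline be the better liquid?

**Best answer**

One option leaves the cells unfed just before a chemical challenge. Such histories can follow living samples into an assay, much as fasting a rat makes its fat unresponsive to a hormone later applied in culture. If saline weakens your cells' tolerance, the steel will look cleaner than it is.

I'd provisionally choose LB. The related *P. aeruginosa* stays viable through 30 minutes in phosphate-buffered saline, yet can then count low on LB-triclosan. Handling cultures in LB throughout prevents this. The cause is unknown, so for your species and saline it's only a suspicion. Put three independent cultures through both liquids with your real timing, plate with and without triclosan, and use the liquid that gives nearly equal counts, keeping it cold to limit growth.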